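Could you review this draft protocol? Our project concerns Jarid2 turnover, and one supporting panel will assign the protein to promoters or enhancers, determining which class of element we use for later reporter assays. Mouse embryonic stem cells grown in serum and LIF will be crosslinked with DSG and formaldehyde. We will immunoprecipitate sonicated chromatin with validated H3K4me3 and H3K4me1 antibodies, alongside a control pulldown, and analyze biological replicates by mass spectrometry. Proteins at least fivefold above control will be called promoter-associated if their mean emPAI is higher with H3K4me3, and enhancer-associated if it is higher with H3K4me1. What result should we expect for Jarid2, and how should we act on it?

Let's start with where Jarid2 sits. It is an accessory subunit of PRC2, and in stem cells grown in serum and LIF it is concentrated at CpG-island promoters of silent developmental genes. Many are bivalent, carrying H3K4me3 alongside H3K27me3, so we might expect a promoter call.

Detection should be manageable, since DSG helps retain chromatin complexes, the antibodies are validated, and the control and replicates limit spurious hits. Although emPAI is coarse, comparing a protein with itself cancels much of its bias.

The harder issue is what each pulldown contains. H3K4me3 is strongest at active promoters, where PRC2 is scarce, so those will dominate that sample, while the more weakly marked bivalent promoters contribute relatively little. H3K4me1, meanwhile, is not confined to enhancers. It also flanks promoters and occurs across many bivalent regions, where Polycomb domains extend for kilobases. Sonication will therefore release Jarid2-bound promoter fragments carrying H3K4me1, and poised enhancers will add some truly distal signal.

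We could thus see Jarid2 enriched in both samples, with equal or higher emPAI in the H3K4me1 pulldown, even though it lies mainly at promoters. We cannot confidently predict which mean will win. The fivefold threshold and replication would not protect us, because the association would be real and reproducible, and mass spectrometry discards the genomic positions we need to interpret it.

The rule carries a substantial risk of labeling Jarid2 an enhancer protein and sending the reporter work toward the wrong elements. We should present this panel only as association with histone marks, and build the reporters from Jarid2-bound CpG-island promoters whichever way the ratio falls. Before cloning, we should confirm occupancy of the chosen elements in our cells by Jarid2 ChIP-qPCR.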